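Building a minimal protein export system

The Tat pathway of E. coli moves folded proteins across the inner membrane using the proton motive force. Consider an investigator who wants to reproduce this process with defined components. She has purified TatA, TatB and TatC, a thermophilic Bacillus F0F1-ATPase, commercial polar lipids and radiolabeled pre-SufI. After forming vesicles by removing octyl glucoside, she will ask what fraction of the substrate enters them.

These components alone give essentially no transport. The membrane also requires MPIase, a glycolipid that appears to capture precursors before TatC inspects their signals. Commercial lipids are not a dependable source, so purified E. coli MPIase must be supplied.

It is delivered by fusion. Donor liposomes carry MPIase and dioleoylglycerol at 25% each relative to phospholipid. The diacylglycerol helps maintain the proton motive force but cannot substitute for the glycolipid. Proteoliposomes and donors are combined at a 4:1 phospholipid ratio, frozen, thawed and sonicated three times, and extruded through 0.4 µm pores. Each additive ends at about 5%.

After incubation with substrate, Mg-ATP and a regenerating system, external protein is digested with proteinase K. The transported fraction equals protected signal over input, corrected for loading. Uncleaved precursor counts, since leader peptidase may be scarce or absent. Cosedimentation is unsuitable because even transport-defective twin-lysine precursors bind these membranes.

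The dose is not an established optimum, and few substrates have been examined. Donors lacking only MPIase provide a direct check.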